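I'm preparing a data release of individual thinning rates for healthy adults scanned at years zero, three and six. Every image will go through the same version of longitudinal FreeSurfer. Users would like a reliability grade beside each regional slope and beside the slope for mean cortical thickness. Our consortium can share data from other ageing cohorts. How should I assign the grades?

Mixed software versions are a familiar hazard, but you are using just one. The entry to think about is the one built from all the others. It is tempting to promote such an entry because independent errors cancel, or demote it because common errors persist. Both arguments forget that true changes also partly cancel and partly persist. An automatic top grade would give users false confidence in mean thickness, and a low one would steer them from a reasonable measure.

In healthy adults, slope variance and error drop by comparable proportions, so expect it around or somewhat above the middle. Grade every entry by S/(S + E/18), which fits your schedule. Get the slope variance, S, from consortium participants with at least four scans spanning more than four years, and the error variance, E, from rescans days to weeks apart. Individual datasets disagree considerably on rank, so pool several and print the range beside each grade.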